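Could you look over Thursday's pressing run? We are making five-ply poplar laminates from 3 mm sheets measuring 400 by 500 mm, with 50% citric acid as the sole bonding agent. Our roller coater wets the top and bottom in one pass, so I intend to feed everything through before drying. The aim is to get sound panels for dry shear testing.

Skip the coater. It would put acid against acid at every joint, which risks severe delamination. Each treated surface should meet untreated wood.

Spray 26.8 g of solution (134 g/m²) onto just the upper side of four sheets. After six hours at 60 °C, lay them treated side up and cap them with a plain sheet. Press at 180 °C, stepping through 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes.

Whether placement or excess acid causes the failure remains unknown. Extra panels with 13.4 g on each mating side would help you tell.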